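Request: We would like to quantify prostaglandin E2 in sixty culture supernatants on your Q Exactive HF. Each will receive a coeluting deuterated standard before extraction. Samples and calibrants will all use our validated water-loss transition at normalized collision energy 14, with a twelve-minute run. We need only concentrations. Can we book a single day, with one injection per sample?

Reply: Ion suppression is the customary worry with supernatants, but your coeluting standard corrects for it.

I also paused over the low collision setting, since a value near the foot of a scale may not correspond to a distinct physical output. On this instrument, mediator spectra are often much the same from NCE 10 to about 18, perhaps because the energy cannot fall any further. Anyone modelling fragmentation against energy could mistake those repeats for separate conditions.

Your calculation, though, never uses the energy axis. Even if 14 behaves exactly like 18, it does so for calibrants and unknowns alike, and the concentrations are unchanged.

Please book the day and keep the method as it is. Sixty injections take twelve hours, leaving room in a 24-hour slot for your normal calibrants, blanks and quality controls. Randomize the order and quantify from the internal standard ratios.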